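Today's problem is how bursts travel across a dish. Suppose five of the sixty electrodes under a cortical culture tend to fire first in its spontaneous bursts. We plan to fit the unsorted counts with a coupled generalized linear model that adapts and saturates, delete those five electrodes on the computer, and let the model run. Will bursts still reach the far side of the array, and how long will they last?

Before you delete anything, get the intact model's noise right. Fit with negative-binomial counts, simulate both networks with them, and save that sampler and its shape r beside the couplings. Why not just draw Poisson spikes? Because in this model the extra variance knocks the network out of its active state. Take it away and bursts are frequent and drawn out, with every electrode still present. You might blame that on your deletion. Refit under Poisson, and the model seldom bursts. So hold the negative-binomial sampler fixed, and change only the electrodes.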